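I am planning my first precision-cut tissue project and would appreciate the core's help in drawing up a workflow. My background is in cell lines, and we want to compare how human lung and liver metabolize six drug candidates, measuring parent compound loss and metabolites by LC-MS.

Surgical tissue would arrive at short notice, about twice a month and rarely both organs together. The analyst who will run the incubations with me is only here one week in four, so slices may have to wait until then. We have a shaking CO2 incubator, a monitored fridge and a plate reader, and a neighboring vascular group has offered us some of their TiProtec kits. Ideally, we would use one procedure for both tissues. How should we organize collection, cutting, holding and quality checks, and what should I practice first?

Share the equipment, but use separate schedules. Lung tolerates refrigeration, whereas liver's drug metabolism declines quickly. Learn to run the incubations yourself on arrival, then freeze acetonitrile-quenched samples at −80 °C for the analyst.

- Collect both in ice-cold preservation solution.
- Cut liver at 250 µm and agarose-filled lung at 300 to 500 µm. You'll need a Krumdieck slicer or vibratome.
- Incubate liver shaking, usually under 80 to 95% oxygen. Lung suits your incubator.
- Hold lung in TiProtec at 4 °C only after comparing fresh and stored metabolism. Aim for two weeks at most. For longer holds, omit its iron chelators (lung only), which can lower metabolic activity despite good live/dead staining. Their effect on drug turnover is uncertain, so test both versions after your longest hold.
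- Check ATP, histology and probe turnover (7-ethoxycoumarin), with tissue-free and killed-slice controls for drug loss.

Practice agarose filling, slicing and timed sampling on pig tissue first. If same-day liver work is impossible, use cryopreserved human hepatocytes.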